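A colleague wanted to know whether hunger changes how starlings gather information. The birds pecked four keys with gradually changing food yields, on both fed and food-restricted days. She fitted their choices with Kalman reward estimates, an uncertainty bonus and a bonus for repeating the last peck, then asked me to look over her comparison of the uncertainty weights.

One peck of memory may be too little. Longer habits favour familiar keys, so if hunger weakens them, it could obscure declining exploration.

She should update every key's history after each peck, H ← H + α(1[pecked] − H), starting sessions at zero. Choice probabilities then follow a softmax of β(mean reward + φU + ρH). Hunger must be allowed to shift both ρ and logit α hierarchically, as well as β and the exploration weight φ.

Defining U as the number of distinct rivals pecked since a key's last use may work equally well. Cross-validation can test both changes in birds.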